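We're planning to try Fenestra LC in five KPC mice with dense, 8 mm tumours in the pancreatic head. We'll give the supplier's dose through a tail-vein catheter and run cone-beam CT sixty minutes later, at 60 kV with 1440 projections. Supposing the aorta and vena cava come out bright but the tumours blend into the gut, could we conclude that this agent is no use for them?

Most people would suspect a missed vein, but bright major vessels would show that the dose reached the circulation.

The weak point is that you get one look, timed for the easiest place to reach. A destination that receives material slowly appears, at first, just like one that receives none. An enzyme injected into mouse brain ventricles, for instance, shows mainly around vessels for a day and appears in hippocampal neurons only at about two days, possibly because it moves slowly through tissue.

Your tumours are in the position of those neurons. You could say they hadn't enhanced at sixty minutes, but calling the agent useless would throw away a working method.

Despite being liver-targeted, Fenestra LC accumulates in spontaneous KPC tumours, dense stroma notwithstanding. Expect a blotchy mass at 24 hours, ranging from kidney-dim to liver-bright, with contrast still detectable at six days. Why it is retained isn't known, and there is too little evidence to promise a detection rate.

Rescan the same mice at 24 hours without reinjecting. Separate the mass from liver and spleen by shape and position, include its dim areas, and check its location by ultrasound or dissection.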